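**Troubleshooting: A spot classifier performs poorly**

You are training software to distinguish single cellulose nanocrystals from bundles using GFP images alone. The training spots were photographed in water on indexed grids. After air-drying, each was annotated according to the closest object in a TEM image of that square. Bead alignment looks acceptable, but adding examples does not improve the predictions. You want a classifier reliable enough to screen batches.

**Likely cause:** The annotations may be wrong. Evaporation rearranges crystals and creates new bundles, however well the beads align.

**Remedy:** Rebuild the training set in 1% gelatin, which keeps particles stationary, fluorescent and discernible by TEM. Warm equal masses of 0.002 mg/mL suspension and 2% gelatin together at 45 °C for 15 minutes. Once cool, deposit 5 µL for 2 minutes and blot. Acquire GFP images before drying weakens them, then run TEM dry and unstained. Small displacements remain possible, so annotate only fields whose particle patterns agree.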